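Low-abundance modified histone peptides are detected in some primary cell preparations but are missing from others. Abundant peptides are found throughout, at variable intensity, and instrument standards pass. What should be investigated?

Investigate histone input first, since weaker preparations probably drop rare peptides below detection. Plot missingness against abundant histone peptide intensity. If they track, check recovery on a gel and match input by core histone bands, because total protein includes variable contaminants. Diluting a good digest to match a poor one should reproduce the losses.

If input is comparable, spike labelled peptides into the digests to test for ion suppression, which clean instrument standards won't reveal. Weak spikes call for better desalting or detergent removal. Also compare missed cleavages and any derivatisation efficiency, and inspect chromatograms for peaks the software overlooked.

Selective loss of acetylation or phosphorylation suggests a need for faster isolation with deacetylase and phosphatase inhibitors. Where material is limiting, use targeted acquisition, and don't record missing values as zeros.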